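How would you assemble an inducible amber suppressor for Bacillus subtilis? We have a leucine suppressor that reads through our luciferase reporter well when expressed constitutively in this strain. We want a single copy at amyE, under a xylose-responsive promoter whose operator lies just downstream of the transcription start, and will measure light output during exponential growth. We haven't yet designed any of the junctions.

Most people would first ask whether the host charges the suppressor, but its constitutive activity answers that. I am more interested in the promoter contributing sequence of its own to the transcript. A messenger can often carry such baggage in its untranslated region. An RNA that must be trimmed to a defined structure has to lose it, and the cell may not oblige.

A simple fusion would put xylose operator RNA ahead of your tRNA and depend on RNase P to clear it. In E. coli, a lactate operator in that position leaves a leucine suppressor inactive, by an unknown mechanism. Bacillus may behave differently, but the same failure would give you baseline luminescence and might persuade you that one copy is too few.

I would assemble promoter, operator, hammerhead ribozyme, mature tRNA, processable trailer and terminator, in that order. Design the hammerhead's 5′ arm to pair with the tRNA's first several bases, and join them seamlessly so that cleavage comes immediately before the first nucleotide. That design recovers activity in E. coli, whereas a native leader has no such evidence behind it. Build the simple fusion too, and compare both with and without xylose against your constitutive strain to learn whether your host needs the ribozyme.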